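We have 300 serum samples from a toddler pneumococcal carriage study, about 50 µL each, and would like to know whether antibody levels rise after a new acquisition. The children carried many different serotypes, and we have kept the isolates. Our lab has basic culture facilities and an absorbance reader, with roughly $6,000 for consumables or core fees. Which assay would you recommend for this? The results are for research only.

I'd use an indirect IgG ELISA against three conserved pneumococcal proteins, such as PsaA, PhtD and detoxified pneumolysin. These work across serotypes, avoid the variability of cultured lysates and should fit your budget, though get antigen quotes first.

1. Coat high-binding plates overnight at 4°C with each protein at 1 to 2 µg/mL, using 50 µL per well, and block with 1% BSA.
2. Pilot about 15 pairs of sera from before and after acquisition, titrating from 1:100.
3. Run all samples at two suitable dilutions in duplicate, detecting with anti-human IgG HRP and TMB. Allow about 55 plates and 15 µL of each serum.
4. Keep each child's samples on one plate, with a pooled adult serum standard curve and two controls.
5. Compare fold changes across intervals with and without acquisition, adjusting for age and baseline level.

If a core offers a multiplex protein panel for under about $15 per sample, it would be better value, because children respond to different proteins. For serotype-specific responses, choose a multiplex capsular bead assay with cell wall polysaccharide and 22F absorption, and account for vaccination. Whole-cell ELISA on each child's own isolate is cheap but hard to standardize, so save it for a subset. If you use lysates there, coat biofilm and mid-log broth preparations side by side at equal protein, since carried pneumococci grow as biofilms and broth lysate can understate the response. The gain is uncertain in toddlers and small with poor biofilm formers, so check the isolates with crystal violet.

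Check your sampling dates first, since sera taken within two or three weeks of acquisition may miss the rise.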